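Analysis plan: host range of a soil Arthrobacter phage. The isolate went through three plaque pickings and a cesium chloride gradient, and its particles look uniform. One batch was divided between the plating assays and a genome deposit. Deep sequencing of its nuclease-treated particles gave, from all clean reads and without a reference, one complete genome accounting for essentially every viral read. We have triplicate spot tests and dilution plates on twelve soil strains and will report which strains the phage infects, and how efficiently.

A plate records the activity of everything in the stock applied to it. Two phages of similar shape and density can remain together through repeated picking and banding, so their combined hosts could be credited to one. When purity rests on those steps and microscopy alone, host range belongs to the stock until de novo assembly, with genome-specific PCR if several genomes emerge, shows what is present.

Here the assayed batch has already yielded a single genome that explains essentially all viral reads. We will treat it as one phage, within the detection limit, and run the standard analysis without mixture tests.

1. For each strain, we will calculate titer as plaque count divided by the product of plated volume in milliliters and dilution, expressed as a fraction.
2. We will divide that titer by the titer on the isolation host to obtain efficiency of plating, reporting the mean and spread.
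3. Strains giving individual plaques will be listed as hosts of this phage. Clearing confined to concentrated spots will be recorded as lysis without confirmed replication.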